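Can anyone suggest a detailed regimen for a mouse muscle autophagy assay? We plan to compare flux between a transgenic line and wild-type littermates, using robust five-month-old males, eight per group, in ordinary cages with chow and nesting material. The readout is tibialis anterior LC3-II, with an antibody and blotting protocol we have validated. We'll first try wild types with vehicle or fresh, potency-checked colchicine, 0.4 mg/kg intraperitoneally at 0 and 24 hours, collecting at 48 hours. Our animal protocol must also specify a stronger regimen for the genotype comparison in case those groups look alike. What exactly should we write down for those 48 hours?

If vehicle and colchicine groups look alike, what would need strengthening? Your validated blot and checked drug make technical failure unlikely, and 0.4 mg/kg daily is a conventional dose for muscle. Incomplete blockade remains possible, but colchicine has a narrow safety margin, so escalating risks diarrhoea, dehydration and deaths. Low autophagosome production in fed, resting muscle seems the more useful thing to address.

That points to fasting, to which tibialis anterior responds well. A short daytime fast may add little because mice eat mostly at night, whereas 48 hours without food alongside colchicine would bring considerable weight loss. Robust adults with nesting material should generally tolerate 24 hours, which covers a whole dark phase. Emptying the hopper leaves crumbs and accumulated faeces, so the fast needs a clean cage.

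I am moderately confident that this would widen the separation. It would, however, measure fasting-stimulated flux, so your conclusion would need to say that.

I would write the following. At 0 hours, around 09:00, weigh the mice and give colchicine at 0.4 mg/kg intraperitoneally, or matched vehicle, with chow available. At 24 hours, weigh them, repeat the injection and move established cage groups into clean cages with inedible bedding, nesting material and free water, but no food. At 48 hours, euthanise without refeeding and immediately freeze tibialis anterior. Use eight mice in each of the four genotype and drug combinations, all fasted identically, and compare the colchicine-dependent rise in LC3-II through the genotype by drug interaction.

Because fasting may reduce colchicine tolerance, specify welfare checks at about 32, 40 and 48 hours, with euthanasia for marked lethargy, persistent hypothermia, severe diarrhoea or weight loss reaching the limit agreed with your veterinarian, for example 20%. Run a few wild types through this regimen first to confirm tolerability and separation before committing the transgenics.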